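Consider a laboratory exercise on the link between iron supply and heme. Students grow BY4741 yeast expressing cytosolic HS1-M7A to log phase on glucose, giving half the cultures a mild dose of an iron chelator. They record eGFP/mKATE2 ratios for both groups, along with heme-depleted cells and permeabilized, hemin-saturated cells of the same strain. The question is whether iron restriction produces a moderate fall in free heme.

The strain is BY4741, an S288C derivative with defective HAP1, so M7A is the right sensor. It tends to start too empty to show a decrease when Hap1 is functional, as in W303, and HS1 is then preferred. In BY4741, free heme is higher, leaving M7A roughly 25-60% occupied and HS1 essentially saturated. Proceed as planned. Convert each ratio R to occupancy with (R − R_empty)/(R_full − R_empty), using the depleted and saturated controls as limits. A drop beyond replicate variation in the chelated cultures indicates less free heme.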